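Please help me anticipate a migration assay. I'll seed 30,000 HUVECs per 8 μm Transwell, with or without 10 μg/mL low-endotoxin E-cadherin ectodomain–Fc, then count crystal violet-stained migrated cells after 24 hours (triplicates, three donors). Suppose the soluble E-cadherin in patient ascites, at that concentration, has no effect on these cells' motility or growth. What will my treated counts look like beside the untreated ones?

Your treated counts should look essentially the same as the untreated ones, with a ratio near 1 for each donor. Expect replicate wells to scatter by roughly 10 to 20%, with no consistent direction, and baseline counts to differ more than that between donors.

Your reagent does carry an Fc tag that the ascites protein lacks, so I considered whether the tag could drive migration by itself. That would require a receptor that signals in response to it. Resting HUVECs express little or no classical Fcγ receptor, and their FcRn is mainly a recycling receptor that binds at acidic endosomal pH. The tag also amounts to only roughly 2 to 3 μg/mL of soluble Fc, while endothelium normally sits in about 10 mg/mL of IgG. It is very unlikely to move your counts.

The low-endotoxin preparation makes inflammatory activation unlikely too, and with growth unaffected, 24 hours of cell division will contribute equally to both groups. The two sets of stained membranes should be hard to tell apart.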